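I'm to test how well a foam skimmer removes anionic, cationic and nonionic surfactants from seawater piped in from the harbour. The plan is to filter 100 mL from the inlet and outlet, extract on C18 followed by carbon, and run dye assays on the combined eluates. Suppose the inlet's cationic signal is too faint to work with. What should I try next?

My instinct is to extract more water, but that concentrates the whole mixture. If one ingredient blocks the detection of another, I'd be collecting more blocker too. DNA from cat faeces has this trouble: inhibitors extracted with it hide parasites from PCR, and washing them out first helps.

Here the blockers would be anionics, which probably pair with cationics and keep the dye off. C18 catches most of them, and combining hands them straight back to the carbon's cationics. I'd underestimate the inlet load and misjudge the skimmer. Cationics are also known to push cobalt thiocyanate readings of nonionics upward.

So I'll stay at 100 mL and stop combining. Each cartridge gets 8 mL of acetonitrile and its own vial, followed by drying and a measured 4 mL of water. I'll run all three assays on each extract and add the amounts on paper. I'll also spike a replicate of each with cationic standard, since poor recovery would suggest that some masking remains.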